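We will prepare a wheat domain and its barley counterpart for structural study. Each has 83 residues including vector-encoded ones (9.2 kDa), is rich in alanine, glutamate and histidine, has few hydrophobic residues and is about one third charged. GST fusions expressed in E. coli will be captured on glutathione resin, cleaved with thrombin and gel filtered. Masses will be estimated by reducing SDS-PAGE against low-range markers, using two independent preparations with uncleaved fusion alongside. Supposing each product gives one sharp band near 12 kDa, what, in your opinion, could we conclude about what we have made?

An apparent mass of 12 kDa exceeds the calculated 9.2 kDa by about 30%. If real, this would require roughly 25 extra residues, perhaps from cleavage at the wrong site or stop-codon readthrough. Vector residues are already counted, and neither error is likely to yield a single, similar product from both sequence-verified constructs. A dimer would be 18.4 kDa and should dissociate on this gel.

Composition offers a better explanation. SDS-PAGE sizing assumes that samples bind detergent as the markers do. Few hydrophobic residues and abundant glutamate tend to reduce SDS binding and slow migration, readily enough to explain this difference. Independent preparations would reproduce that bias, and the uncleaved fusion demonstrates cleavage without calibrating the released domain. Gel filtration would not settle the matter, since an extended chain also appears oversized.

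The bands would therefore indicate electrophoretically homogeneous products, most likely the intended 9.2 kDa domains migrating anomalously. They would not establish a mass of 12 kDa, intact termini or oligomeric state. Intact mass spectrometry should confirm identity before structural work. The composition and slow migration are consistent with intrinsic disorder, but that conclusion needs circular dichroism or NMR.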